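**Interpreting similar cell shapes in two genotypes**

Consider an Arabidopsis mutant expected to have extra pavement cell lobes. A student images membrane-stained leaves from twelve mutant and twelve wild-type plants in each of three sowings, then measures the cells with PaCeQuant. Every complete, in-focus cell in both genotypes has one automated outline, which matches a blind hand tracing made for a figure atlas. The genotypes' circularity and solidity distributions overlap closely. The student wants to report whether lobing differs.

Similar distributions can mislead when software misses or splits large, highly lobed cells. Those losses remove the very cells that distinguish a more-lobed mutant and draw its average toward wild type. In that circumstance, one needs outlines of cells selected independently of the program.

Here, however, every eligible cell was detected, and its outline agrees with a hand tracing. No complex cells have been lost, so further sampling is unnecessary and the automated table can be analyzed as usual.

Take each cell's area, circularity (4π × area / perimeter²) and solidity (area / convex hull area). Average them within each plant, because cells sharing a leaf are not independent replicates. Fit each measure against genotype with sowing as a block, and report the difference with its 95% confidence interval. Extra lobing would generally lower both ratios.

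Decide beforehand how large a change would matter biologically. If the intervals exclude it, report that lobing is unchanged within that margin. If they include both zero and a meaningful change, the result is inconclusive and more plants are needed.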